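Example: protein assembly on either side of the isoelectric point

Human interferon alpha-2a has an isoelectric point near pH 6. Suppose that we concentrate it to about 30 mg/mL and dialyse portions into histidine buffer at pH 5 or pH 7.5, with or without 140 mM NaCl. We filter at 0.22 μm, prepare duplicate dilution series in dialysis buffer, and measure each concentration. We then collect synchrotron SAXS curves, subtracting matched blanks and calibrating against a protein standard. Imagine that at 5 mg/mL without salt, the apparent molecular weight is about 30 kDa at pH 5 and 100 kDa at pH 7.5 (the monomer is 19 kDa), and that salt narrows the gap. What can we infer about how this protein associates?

The apparent masses correspond to averages of about 1.6 and 5 monomers. Could histidine be responsible? It is present in both samples, and although its charge changes with pH, its typically weak protein binding is unlikely to produce a threefold difference. The response to salt also fits the protein's own charges controlling assembly.

At pH 5, net positive charge keeps molecules apart, limiting association and somewhat depressing the apparent mass. At pH 7.5, complementary charged patches can attract despite the net negative charge. Salt screens both interactions, narrowing the gap.

We infer pH-dependent, partly electrostatic self-association, with mostly small species such as monomers and dimers at pH 5 and larger oligomers, averaging roughly five subunits, at pH 7.5.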